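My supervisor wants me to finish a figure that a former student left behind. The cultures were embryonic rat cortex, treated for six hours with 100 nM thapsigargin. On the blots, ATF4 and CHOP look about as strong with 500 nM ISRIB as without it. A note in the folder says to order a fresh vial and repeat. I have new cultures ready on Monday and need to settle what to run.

The usual response is to replace the drug and blot again, but that assumes working ISRIB must lower ATF4. In these neurons it can spare ATF4 and CHOP while partly restoring protein synthesis, so a fresh vial might give me the same picture.

What the figure lacks most is a translation measurement. I will run vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. Five hours in, I will give 50 µM homopropargylglycine for 30 minutes in methionine-free medium, then detect it by click chemistry in individual neurons. A cycloheximide well will set the floor.

The PERK inhibitor should suppress ATF4, showing that the signal can fall. I can test the old vial on HEK293 cells, where good ISRIB blocks ATF4. Co-staining ATF4 and MAP2 will tell me whether the non-neuronal cells respond that way too.

For each readout I will compute (stress − stress with drug)/(stress − vehicle). If translation partly reverses and ATF4 hardly moves, the drug is active but selective. Published support is thin and inconsistent, so I want to see that myself before writing the legend.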